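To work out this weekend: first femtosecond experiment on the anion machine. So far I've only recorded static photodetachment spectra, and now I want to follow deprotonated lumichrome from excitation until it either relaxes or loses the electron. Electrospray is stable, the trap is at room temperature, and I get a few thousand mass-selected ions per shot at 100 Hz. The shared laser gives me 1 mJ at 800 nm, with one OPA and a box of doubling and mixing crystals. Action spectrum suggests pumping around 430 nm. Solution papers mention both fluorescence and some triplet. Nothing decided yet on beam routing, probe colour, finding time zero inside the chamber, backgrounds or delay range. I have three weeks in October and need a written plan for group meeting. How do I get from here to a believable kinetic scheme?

Start with a 430 nm pump and 266 nm probe, which should reach triplets too, though it also detaches ground-state ions.

1. Before October, send about 700 µJ to the OPA and the rest to tripling. Match paths and combine nearly collinearly.
2. In week one, start with a few µJ each, slightly overfilling the ion packet. Find time zero by cross-correlation through an equivalent window, then on the ions' two-colour onset.
3. In week two, scan to 1 ps in 50 fs steps, then logarithmically to several nanoseconds. Interleave pump-only, probe-only and negative delays.
4. In week three, halve each energy to check linearity, and repeat on separate days.

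Fit globally with the fewest states. Bleach recovery indicates relaxation, while pump-only electrons reveal detachment. A plateau could be singlet or triplet, so assign it by binding energy.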